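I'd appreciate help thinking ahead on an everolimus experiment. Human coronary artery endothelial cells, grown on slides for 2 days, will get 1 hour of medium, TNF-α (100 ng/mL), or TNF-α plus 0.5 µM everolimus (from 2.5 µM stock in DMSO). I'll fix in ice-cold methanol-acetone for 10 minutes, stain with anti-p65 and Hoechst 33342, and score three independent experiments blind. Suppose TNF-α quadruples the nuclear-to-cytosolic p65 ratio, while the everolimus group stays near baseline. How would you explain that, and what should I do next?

Let's start with what enters the well. Getting 0.5 µM from a 2.5 µM stock is a fivefold dilution, so we are adding 20% DMSO, roughly 2.8 M, to the drug group alone. Endothelial experiments usually use about 0.1%, and even a few percent can dampen inflammatory signalling. An hour at 20% imposes osmotic shock, disturbs membranes and is likely to injure or kill many cells. They could easily fail to import p65, yet still show Hoechst-stained nuclei after fixation.

Could everolimus itself be responsible? It inhibits mTORC1 through FKBP12 and might modulate NF-κB, but nearly abolishing translocation within an hour of such strong TNF-α stimulation would be surprising. Methanol-acetone can extract some soluble p65, but all groups receive it and our positive control responds.

So our likeliest explanation is DMSO, and we cannot credit the drug. We should first check whether the stock is really 2.5 µM or 2.5 mM, which would give a harmless 0.02%. If it is as written, we make a stock of at least 0.5 mM and repeat with matched DMSO at 0.1% or less in every group, adding everolimus alone, viability staining and phospho-S6 to confirm drug activity. TNF-α plus 20% DMSO alone will probably reproduce the original suppression.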